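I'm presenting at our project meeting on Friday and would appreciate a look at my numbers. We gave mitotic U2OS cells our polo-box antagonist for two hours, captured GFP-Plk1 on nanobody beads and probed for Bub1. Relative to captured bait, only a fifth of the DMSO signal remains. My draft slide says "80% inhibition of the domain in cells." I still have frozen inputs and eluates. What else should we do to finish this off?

That slide may credit the antagonist with displacing Bub1 that simply lost its docking phosphate. Cdk1 supplies that phosphate, and suppressing Plk1 probably lowers Cdk1 activity, even during arrest. If this alone halved recovery, your 80% would represent a direct block of 60%.

Before Friday, rerun the frozen samples for PBIP1/CENP-U, a partner primed by Plk1 itself, using a gel and antibody that reveal its slow phosphorylated band. Subtract background from that band in each eluate and divide by GFP-Plk1. Apparent inhibition is one minus the treated-to-DMSO ratio of those values. Examine the upper and lower input bands separately. A weakened upper band means you need a shorter or gentler treatment, even if total PBIP1 is constant.

Afterwards, mutate a residue that contacts the antagonist, verify resistance and retained phosphopeptide binding in vitro, and repeat with that bait. PBIP1 should stay bound, while any Bub1 loss is indirect or off-target. Not every lab sees such losses, so this comparison is your own test. Meanwhile, label the slide "reduced Bub1 recovery."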